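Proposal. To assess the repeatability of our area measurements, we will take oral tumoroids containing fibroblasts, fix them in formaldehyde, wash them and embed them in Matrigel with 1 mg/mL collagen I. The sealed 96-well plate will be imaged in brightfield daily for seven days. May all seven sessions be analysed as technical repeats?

Review. Repeated imaging brings bleaching to mind, but brightfield measurements use no fluorophore. The design does resemble those in which cells deform their support and so change their own apparent size. Living fibroblasts in dense tumour cultures contract collagen, probably through integrins, and can ruin a gel in about five days. That is why live assays use pure Matrigel and rely on the medium for invasion.

Such pulling requires living cells, and yours are fixed before they meet the collagen. They cannot generate traction on day five or any other day. Keep the gel as proposed and treat all seven sessions as technical repeats. Apply the same segmentation settings throughout, and report each tumoroid's coefficient of variation across sessions.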